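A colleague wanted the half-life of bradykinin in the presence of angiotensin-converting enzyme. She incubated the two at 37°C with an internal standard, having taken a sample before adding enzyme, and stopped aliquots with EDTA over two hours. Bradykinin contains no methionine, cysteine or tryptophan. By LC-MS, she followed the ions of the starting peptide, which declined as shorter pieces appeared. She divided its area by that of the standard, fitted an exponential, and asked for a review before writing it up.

An ion trace reports one mass-to-charge window, so a peptide can leave it by gaining oxygen as well as by being cut. This matters for readily oxidized peptides, especially those containing methionine, where close to half the material can become oxidized in two hours while staying full length. Their oxidized areas must be added to the unmodified area. An enzyme-free tube is no substitute, because oxidation may depend on the enzyme preparation.

Bradykinin, however, lacks the residues that oxidize readily under these mild conditions. No appreciable oxidized pool is expected, and her analysis is the right one.

She should keep R(t) as the bradykinin area divided by the internal standard area, using the same charge states throughout. Percent remaining is 100 × R(t)/R(0). Provided the points follow 100 × exp(−kt), the half-life is ln(2)/k. The shorter pieces that accumulate as the parent declines support cleavage as the cause of the loss. She can write up the result as it stands, stating the enzyme and substrate concentrations.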